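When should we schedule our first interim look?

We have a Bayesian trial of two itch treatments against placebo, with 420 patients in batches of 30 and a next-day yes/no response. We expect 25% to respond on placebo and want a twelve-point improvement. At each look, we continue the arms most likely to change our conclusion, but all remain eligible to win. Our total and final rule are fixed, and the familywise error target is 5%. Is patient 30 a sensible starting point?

Choose the first look by simulation. Set every arm to 25%, keep dropping active and the total at 420, and move the look later by 30 patients at a time until at most 5% of runs declare any winner. Your single-stage design needs spare type I error for this to work.

Dropping by expected loss can exceed the target despite your fixed total and final rule. The likely, untested reason is that a dropped arm keeps its lucky estimate and can still win. Once error is controlled, check power, and only then tune any stopping threshold.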